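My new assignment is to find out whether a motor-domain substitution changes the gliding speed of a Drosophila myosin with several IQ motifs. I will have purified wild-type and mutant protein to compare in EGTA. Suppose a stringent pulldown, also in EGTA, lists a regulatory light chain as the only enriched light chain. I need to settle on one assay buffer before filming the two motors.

That list wouldn't justify dropping calmodulin. Truncated human myosin-19 enriches RLC12B but not calmodulin in heavily washed EGTA pulldowns, and still glides about three times faster in EGTA once calmodulin is supplied. The pattern isn't established for other myosins, so I need to ask my fly motor directly.

The deciding test uses a single wild-type preparation divided between two EGTA chambers, one with added calmodulin and one without. I'll begin at 4 µM, adjust as needed, and score both speed and uniformity. Smoothness alone could fool me, since myosin-19 given only RLC12B moves actin evenly but slowly. I also won't pile in regulatory chain as a precaution. Extra RLC12B slows calmodulin-supplemented myosin-19 in EGTA, which is why that motor is assayed with added calmodulin alone.

To broaden my candidate list, I'll set a 1 mM calcium pulldown beside one in 1 mM EGTA, compare each with a construct missing the IQ motifs, and retain anything enriched in either.

If both chambers glide well at the same speed, I can reasonably skip the supplement. If calmodulin gives quicker, more even movement, both wild type and mutant get it.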